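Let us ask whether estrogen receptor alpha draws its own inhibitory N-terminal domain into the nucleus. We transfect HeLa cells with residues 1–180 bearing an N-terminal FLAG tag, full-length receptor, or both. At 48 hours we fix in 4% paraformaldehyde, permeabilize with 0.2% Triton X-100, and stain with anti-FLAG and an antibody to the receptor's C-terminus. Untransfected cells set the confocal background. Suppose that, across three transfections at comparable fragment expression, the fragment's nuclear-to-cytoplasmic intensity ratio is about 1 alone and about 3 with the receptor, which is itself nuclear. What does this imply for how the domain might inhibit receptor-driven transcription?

Let's start with the fragment alone. At roughly 20 kDa, and lacking the receptor's main nuclear localization signals, it should diffuse through nuclear pores, so a ratio near 1 makes sense. Reaching 3 means something now retains it in the nucleus or carries it there.

Could we be mistaking receptor for fragment? Only the fragment carries FLAG, and it lacks the C-terminal epitope, so the antibodies distinguish them. Spectral bleed-through would have to supply about two-thirds of the nuclear FLAG signal. That is unlikely with ordinary confocal settings, and our receptor-only cells would show it plainly. Comparable fragment expression also argues against a simple abundance effect.

The more substantial risk is assuming that recruitment means direct binding. The receptor's N-terminal region can communicate with its ligand-binding domain, so contact is plausible. However, a shared coactivator assembled around the receptor could produce the same threefold enrichment. That leaves the recruitment intact while limiting what we can say about its mechanism.

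So we conclude that the receptor does draw the fragment into the nucleus, which favours inhibition there and argues against the fragment trapping receptor in the cytoplasm. Our working model is that it associates with receptor-containing complexes and makes them less productive, perhaps by competing for AF-1 coactivators or disrupting communication between the receptor's ends. Co-immunoprecipitation would test the association, and receptor ChIP would distinguish reduced DNA occupancy from impaired activation after binding. A fragment mutant that loses recruitment would help test whether inhibition depends on it.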